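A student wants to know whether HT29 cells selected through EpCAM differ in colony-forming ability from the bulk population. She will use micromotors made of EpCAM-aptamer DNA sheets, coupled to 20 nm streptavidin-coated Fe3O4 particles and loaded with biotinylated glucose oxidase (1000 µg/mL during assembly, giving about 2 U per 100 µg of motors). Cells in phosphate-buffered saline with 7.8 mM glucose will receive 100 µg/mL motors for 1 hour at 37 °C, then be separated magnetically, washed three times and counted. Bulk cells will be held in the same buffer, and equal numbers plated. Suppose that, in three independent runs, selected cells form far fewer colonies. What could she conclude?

Consider what the selected cells meet that the bulk cells don't. Your motors supply about 2 U/mL glucose oxidase, with glucose present and no catalase. Nominally that makes 2 mM hydrogen peroxide per minute. Oxygen will limit the rate, but the dissolved supply alone yields roughly 0.2 mM, and re-aeration could push this towards millimolar levels over the hour, with the enzyme sitting on the captured cells.

That exposure is enough to cut colony formation sharply. The iron oxide decomposes peroxide too slowly to protect the cells and may add radical damage, while the cells' own catalase is unlikely to cope at ordinary densities. Washing won't reverse the injury, and damaged cells can still look intact and exclude dye when counted. HT29 cells are also almost uniformly EpCAM-positive, so selection should yield much the same population as the bulk.

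She could conclude only that the procedure reduces colony formation, most likely through peroxide injury, and not that EpCAM-selected cells are intrinsically less clonogenic. She should repeat the selection with enzyme-free motors or ample catalase, and include bulk cells exposed to complete motors without separation. If those also lose colonies and catalase rescues them, the reagent is responsible.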